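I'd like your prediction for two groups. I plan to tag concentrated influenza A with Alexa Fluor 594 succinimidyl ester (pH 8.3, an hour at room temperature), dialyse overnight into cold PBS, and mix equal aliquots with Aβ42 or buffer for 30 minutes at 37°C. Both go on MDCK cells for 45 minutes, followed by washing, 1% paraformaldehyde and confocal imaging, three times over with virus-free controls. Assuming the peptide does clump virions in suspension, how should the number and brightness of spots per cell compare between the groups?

Each spot represents a fluorescent object held on or inside a cell. A virion is roughly 100 nm across, below confocal resolution, so single virions and small clumps both appear as points, with brightness roughly following the number of virions present. Since both groups receive equal amounts of labelled virus, clumping packages the same dye into fewer objects.

One concern is that the ester modifies lysines on haemagglutinin and could weaken receptor binding. To spoil the comparison, it would have to remove most attachment. However, each virion carries several hundred haemagglutinin trimers and binds through many contacts, so ordinary labelling leaves ample functional sites. An hour at pH 8.3 and cold dialysis are also mild, avoiding the acidity that triggers haemagglutinin refolding. Any modest loss is shared by both groups because the stock is split after labelling, so it is unlikely to change the direction of the result.

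A second concern is that, if the cell incubation is warm, separate virions can collect in endosomes and resemble clumps. This could brighten some control spots and narrow the contrast. At 45 minutes, though, a moderate inoculum should still give many small, separate puncta, and endosomal pooling is unlikely to match substantial aggregation in suspension.

The Aβ42 group should therefore show fewer spots per cell, with brighter and sometimes visibly larger spots, distributed more unevenly between cells. The buffer group should show more numerous, dimmer and more uniform puncta, and virus-free controls should show only background. As a rough illustration, clumps averaging five virions would give one fifth as many spots at about five times the integrated intensity, if equal amounts of virus attached. Total fluorescence per cell need not fall in step with spot number, because clumping also changes settling and attachment. Identical imaging settings that avoid saturating the brightest clumps will preserve the difference.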